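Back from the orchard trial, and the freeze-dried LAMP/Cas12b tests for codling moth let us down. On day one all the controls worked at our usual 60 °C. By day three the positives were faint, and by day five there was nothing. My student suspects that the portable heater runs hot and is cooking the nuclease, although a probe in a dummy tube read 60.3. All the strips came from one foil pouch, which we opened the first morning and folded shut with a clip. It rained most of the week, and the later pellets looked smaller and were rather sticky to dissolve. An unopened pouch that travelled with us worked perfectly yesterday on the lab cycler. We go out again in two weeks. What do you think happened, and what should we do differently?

Moisture almost certainly spoiled the pellets. Shrinking, stickiness and a steady decline in a clipped pouch are classic signs, and damp enzymes decay quickly. The heater is unlikely, since it read 60.3 °C and worked on day one. Your good pouch was tested on a different machine, though, so settle it by running leftover and freshly opened pellets on both. If only the leftovers fail, it's moisture. If fresh ones fail only on the portable heater, log its temperature through a full run on battery.

For the next trip, I would do the following.

1. Pack each run's strips in their own heat-sealed foil pouch with fresh desiccant and a humidity card, working in the driest air available.
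2. Carry the pouches in a shaded, airtight box, and let any chilled ones reach air temperature before opening to avoid condensation.
3. Open them under cover once samples are ready, and rehydrate within a few minutes.
4. Discard shrunken or sticky pellets, and include positive and negative controls in every run.
5. Test the packaging now by leaving a pouch in a closed box with wet towels for five days, then running a weak positive.

Treat negatives from day two onward as unconfirmed, and retest any extracts you kept. Next time, bring spare pouches and save specimens in ethanol as a backup.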